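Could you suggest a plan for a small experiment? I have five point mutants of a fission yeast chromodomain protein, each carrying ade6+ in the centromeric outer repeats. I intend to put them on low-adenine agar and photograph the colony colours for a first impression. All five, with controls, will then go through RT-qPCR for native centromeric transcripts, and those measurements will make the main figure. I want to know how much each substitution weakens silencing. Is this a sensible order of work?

Yes, go ahead with colour as your first look.

The choice of plate matters when it decides which strains get followed up. In an arrayed deletion screen with this reporter, colour and growth without adenine find strong defects about equally well, but intermediate growth is richer in known silencing genes than intermediate colour. Shortlisting by colour then adds work without adding known genes. You, however, are measuring native transcripts in all five mutants. No strain will be kept or dropped because of its shade, so there is no shortlist to improve.

I would proceed as follows.

1. Confirm that each strain carries the intended substitution and the reporter.
2. Include wild type, a strong silencing mutant such as clr4Δ, and a mild one such as sir2Δ, all with the same reporter. These give you reference points for both the plates and the RNA.
3. Put mutants and controls on the same low-adenine plates, with replicate colonies, and incubate and photograph them together. Silenced ade6+ gives red colonies, while derepression gives pink or white ones.
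4. Check that the mild control looks different from wild type. If it does not, the plates tell you little about partial defects.
5. Record the colours, then prepare RNA from independent cultures of every strain, including any that look fully red.
6. Measure native centromeric transcripts by RT-qPCR, with controls lacking reverse transcriptase. Normalise to a stable reference transcript and express each result relative to wild type.

Base your conclusions on the transcripts. A pale mutant with normal transcript levels has a reporter phenotype, but you have not shown that it derepresses the native repeats. A red mutant with raised transcripts should be reported as having a defect.

Keep your planned order, using the photographs as supporting information and the RT-qPCR as the answer.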